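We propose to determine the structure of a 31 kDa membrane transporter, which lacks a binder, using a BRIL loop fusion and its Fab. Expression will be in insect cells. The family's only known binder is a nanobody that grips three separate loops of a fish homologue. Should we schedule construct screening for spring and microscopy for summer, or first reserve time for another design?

Review: A small target will be aligned through an added marker, and that arrangement loses detail whenever the two move independently. Bending junctions probably explain why some BRIL fusions yield unbuildable maps. It can therefore pay to graft in a relative's nanobody-binding loop and enlarge that nanobody with a universal Fab.

However, that route needs an epitope carried mainly by one short loop. The fish epitope is spread over three, so no single segment would bring the binding site along, and there is no other donor. BRIL has worked for other proteins and is the reasonable choice here. Reserve no time for grafting. Screen fusions in spring, and take the best-behaved Fab complex to the microscope in summer.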